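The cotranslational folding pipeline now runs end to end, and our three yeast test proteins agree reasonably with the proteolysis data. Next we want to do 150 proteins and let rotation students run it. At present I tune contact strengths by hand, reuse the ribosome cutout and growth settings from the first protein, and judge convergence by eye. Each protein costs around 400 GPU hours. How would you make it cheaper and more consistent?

I'd automate the three judgment calls and cut the cost before handing it over, since 150 proteins currently means 60,000 GPU hours.

Replace hand tuning with a scripted search for the weakest contact strength that keeps each domain and interface folded, for example 98% of the time in several ribosome-free runs at your working temperature. Where measured stabilities exist, fit to those instead. Keep the proteolysis data out of the fitting so it remains a test.

A shared cutout is fine, but validate it once against a larger one using your biggest and most highly charged proteins. Likewise, check the growth settings with tenfold slower runs on a few proteins, including slow folders, comparing the native contact fraction at each length. Then fix one time scaling for everything, and repeat the check before any speedup. Even in proteins that fold after release, adding residues faster than the chain diffuses down the tunnel may crowd it and inflate contacts.

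For convergence, run batches of ten trajectories, with a minimum of twenty, until the 95% interval on your main readout meets a preset width. A folded fraction near one half needs about 100 trajectories for ±0.1, so screen coarsely, cap the spending and refine only the interesting cases.

The likeliest savings come from skipping forces between fixed ribosome beads, sharing each GPU among several trajectories, dropping the ribosome once the released chain is clear and stopping once chains are stably folded.

Give students one command, a versioned container and automatic flags for poor input structures, wrong temperatures and stuck chains. Pilot ten varied proteins first, and have each student begin by reproducing one of your original three.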